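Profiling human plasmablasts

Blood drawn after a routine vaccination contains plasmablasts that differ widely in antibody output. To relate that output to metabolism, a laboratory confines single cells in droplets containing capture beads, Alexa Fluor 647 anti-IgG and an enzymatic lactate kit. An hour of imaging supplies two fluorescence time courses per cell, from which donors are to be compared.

First run live, activated cells with and without the kit. In its presence, many mouse B cells destroy this dye, which cell-free standards miss. Whether human cells do needs testing. Before calculating secretion, express each droplet's largest fall from its initial whole-droplet intensity as a percentage of that intensity, since bead ratios can hide fading. Flag values above the median plus three standard deviations of occupied, kit-free droplets. Report each donor's flagged fraction, treating that IgG as unmeasurable. Exclusion can favor low lactate release, so when flags are common, compare donors using kit-free IgG results.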